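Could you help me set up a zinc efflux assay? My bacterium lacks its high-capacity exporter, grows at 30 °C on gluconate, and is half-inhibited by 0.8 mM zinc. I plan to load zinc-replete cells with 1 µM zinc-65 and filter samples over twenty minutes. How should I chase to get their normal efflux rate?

Whatever you add to reveal a rate also reaches the living cells that produce it, and measuring solutions can change their targets without obvious damage. In brain slices, recording pipettes can miss neuronal connections, possibly because the fluid they spill quietens synapses beforehand.

Your added solution is unlabeled zinc. Near 0.8 mM it may enter faster than it leaves, inhibiting the cells or diluting their internal tracer, so they would look like poorer exporters than they are.

Treat the chase as a dose. Although the evidence is limited, a tenfold stronger chase can lower measured efflux by about 40%. Start at 80 µM, a tenth of your half-inhibitory concentration, and try doses on either side. Measure total cellular zinc by ICP-MS before and after each. If label loss slows while zinc content soars, use a lower dose.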